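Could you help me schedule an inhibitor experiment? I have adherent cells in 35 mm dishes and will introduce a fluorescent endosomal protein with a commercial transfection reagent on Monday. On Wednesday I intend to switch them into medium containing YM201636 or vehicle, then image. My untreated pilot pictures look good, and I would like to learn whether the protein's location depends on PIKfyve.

Your images will record the response to whatever drug stays dissolved in the dish. YM201636 can precipitate readily with transfection reagents, and a simple medium switch leaves some reagent behind. A protein that stays put could therefore reflect underdosing. Waiting until Wednesday is not known to prevent this.

On Monday, include mock-transfected and untransfected dishes. On Wednesday, warm at least 8 mL of complete medium per dish, and make the drug dilution in medium that has never touched reagent. Then comes the essential step: aspirate, add 2 mL of drug-free complete medium, rock, and aspirate again, for at least three washes. Keep the cells wet and handle every control alike. Add the treatments and start the clock.

Look for particles after dosing and before imaging, using the transfected vehicle dish as your reference. Vacuoles alone cannot confirm full delivery, because a partial dose also produces them. If particles appear, or mock-transfected cells vacuolate less than untransfected ones, add washes before adding more drug. Three is a practical starting number that has not been optimised.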